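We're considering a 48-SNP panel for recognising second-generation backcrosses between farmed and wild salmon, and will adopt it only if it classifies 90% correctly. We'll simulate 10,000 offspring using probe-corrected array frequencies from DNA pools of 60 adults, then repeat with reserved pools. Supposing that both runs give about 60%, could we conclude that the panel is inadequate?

Your two runs rely on one measuring method, so a fault in it could fool both. Similarly, two antibody stains can both miss a protein that is present, because each needs enough accessible target in the tissue.

Here the common dependency is pooled typing, which can inflate Fst, possibly by overlooking rare shared alleles. Reserved pools do likewise. Before trusting a pass, you would have to measure the inflation against individual genotypes, move frequencies off 0 and 1, and bring the populations closer.

But you are supposing a failure by thirty percentage points. Exaggerated divergence makes classification easier, so the bias may well be present, but removing it would be expected to lower your score. It cannot explain the shortfall.

So yes, reject this panel for that task on the simulation as it stands. The decision needs no extra genotyping or adjustment.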